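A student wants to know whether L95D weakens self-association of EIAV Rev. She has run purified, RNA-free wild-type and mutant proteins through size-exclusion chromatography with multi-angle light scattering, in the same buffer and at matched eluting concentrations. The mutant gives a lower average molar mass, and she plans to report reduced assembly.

Export in cells requires nuclear access, so mislocalized L95D confounds export assays, which call for its C-terminal SV40 nuclear localization signal fusion or E109K. These proteins are purified, so localization contributes nothing.

Each species scatters in proportion to its mass concentration c times its molar mass M. Dividing summed scattering by total concentration therefore yields Mw = Σ(cM)/Σc. Dividing Mw by the monomer mass gives the mass-weighted average subunit count.

A lower count at matched concentration means less assembly. Her reading stands, and unmodified L95D is appropriate.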